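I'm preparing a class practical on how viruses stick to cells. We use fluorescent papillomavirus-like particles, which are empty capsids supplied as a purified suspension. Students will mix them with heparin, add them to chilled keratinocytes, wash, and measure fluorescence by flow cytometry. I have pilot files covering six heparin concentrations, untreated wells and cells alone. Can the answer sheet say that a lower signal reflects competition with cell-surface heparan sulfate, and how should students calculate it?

Most people would start with a simple inhibition curve, and that is correct here. Heparin can fail to compete, and may even promote adhesion, when virus is embedded in an infected cell's surface matrix, as with HTLV-1. Your particles are free in suspension, so heparin can reach their binding sites.

Have students subtract the cells-alone background, calculate 100 × (1 − treated signal / untreated signal), and plot that percentage against log concentration. Your answer sheet can interpret a dose-dependent loss of fluorescence as competition for attachment.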